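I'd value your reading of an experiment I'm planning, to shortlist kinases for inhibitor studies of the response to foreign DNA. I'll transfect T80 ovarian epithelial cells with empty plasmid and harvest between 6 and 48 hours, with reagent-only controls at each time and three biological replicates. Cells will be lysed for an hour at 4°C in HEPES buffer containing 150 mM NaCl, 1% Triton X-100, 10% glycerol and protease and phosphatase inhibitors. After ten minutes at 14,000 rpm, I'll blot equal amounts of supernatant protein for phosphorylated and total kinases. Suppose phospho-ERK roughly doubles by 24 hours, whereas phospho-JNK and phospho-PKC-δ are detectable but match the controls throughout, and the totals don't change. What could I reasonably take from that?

A phosphorylated kinase must survive lysis and reach the supernatant to be counted. Cold buffer with inhibitors should preserve it, leaving the discarded pellet as the main route of loss. Active JNK can enter nuclei and PKC-δ can move to membranes, but an hour in 1% Triton with 150 mM NaCl dissolves most membranes and releases much soluble nuclear protein. To hide activation, nearly all the additional phosphorylated kinase would have to pellet while both soluble phosphorylated and total levels stayed constant. Detectable phospho-bands and steady totals make that unlikely, although a small insoluble pool is not excluded.

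Timing limits the claim more modestly. A pulse ending before six hours would be missed, but this does not undermine a comparison of sustained signalling.

The reasonable reading is that plasmid transfection raises ERK phosphorylation about twofold, without a detectable change at the measured JNK and PKC-δ sites over the sampled period. MEK–ERK belongs first on the shortlist, with the other two at lower priority, and the lysis method can stay. A MEK inhibitor, with phospho-ERK suppression confirmed, would then test whether the pathway is required for the DNA response.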